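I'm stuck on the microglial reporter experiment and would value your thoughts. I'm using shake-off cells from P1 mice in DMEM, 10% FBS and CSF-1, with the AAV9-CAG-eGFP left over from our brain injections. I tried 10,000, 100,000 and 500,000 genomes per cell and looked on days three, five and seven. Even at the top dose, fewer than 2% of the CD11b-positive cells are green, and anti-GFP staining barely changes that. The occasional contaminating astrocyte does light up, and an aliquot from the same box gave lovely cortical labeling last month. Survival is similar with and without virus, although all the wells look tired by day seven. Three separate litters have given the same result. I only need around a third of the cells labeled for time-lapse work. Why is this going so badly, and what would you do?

The likeliest problem is the capsid. AAV9 transduces mouse microglia very poorly, and your green astrocytes show that the virus works. Serum and promoter choice may contribute, but more virus or time won't get you to a third.

I would choose according to what you need to see:

1. For shape and motility, skip the virus. Try CellTracker Green at 1 to 5 µM for 30 minutes in serum-free medium, then wash. It should label nearly every cell for a day or two.
2. For a genetic reporter, try the catalogue capsid AAV-DJ, which can give even, low-level expression in cultures like yours. Use single-stranded CBh-eGFP at 50,000 genomes per cell and image two days later. Results vary between labs, so count green cells and check Il1b and Nos2 against untreated cells.
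3. Alternatively, use concentrated VSV-G lentivirus with a PGK or EF1α promoter. Try MOIs of 5, 10 and 20, spin at 800 g for 45 minutes, change the medium after six hours and image on days four to five. Omit polybrene initially, and check for activation here too.
4. If both viruses disappoint, Cx3cr1-GFP heterozygous pups give nearly complete labeling, although they lack one receptor copy. The microglia-adapted capsid AAV-cMG is another option.

The tired wells probably reflect time away from astrocytes, since controls decline too. Finish within four days of plating, or try 50% filtered mixed-glial conditioned medium, with fresh CSF-1 every two days. With lentivirus, you can also transduce the mixed culture, shake four or five days later and image within 48 hours.

With your next litter, run dye and AAV-DJ side by side, including doses threefold higher and lower.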